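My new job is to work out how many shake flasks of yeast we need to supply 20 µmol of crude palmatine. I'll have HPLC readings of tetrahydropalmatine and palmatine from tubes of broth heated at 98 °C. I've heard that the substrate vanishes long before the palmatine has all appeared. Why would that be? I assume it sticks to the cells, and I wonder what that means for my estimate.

The delay is real, but my explanation isn't established. Binding to cells or plastic is possible, though partly oxidized intermediates are likelier, given that the conversion removes four electrons. Either way, much of the missing material comes back as palmatine. Most substrate goes within 4 hours, and 36 hours gives roughly fourfold more product, so an early reading would have me growing far too much yeast.

I'll measure starting substrate (S0) and palmatine (P0) in µmol per liter. Then I'll heat sealed replicates with the same air headspace for 4, 12, 24, 36 and 48 hours, correcting for evaporation by weight. Once palmatine (P) stops climbing beyond replicate error, my net yield is Y = (P − P0)/S0. I need my own Y because broths range from about a third to 80%.

Each liter will supply P0 + Y × S0 micromoles. I'll divide 20 by that, round the volume up to whole flasks, and heat the harvest in the same kind of tubes for the shortest time that gave maximum palmatine.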